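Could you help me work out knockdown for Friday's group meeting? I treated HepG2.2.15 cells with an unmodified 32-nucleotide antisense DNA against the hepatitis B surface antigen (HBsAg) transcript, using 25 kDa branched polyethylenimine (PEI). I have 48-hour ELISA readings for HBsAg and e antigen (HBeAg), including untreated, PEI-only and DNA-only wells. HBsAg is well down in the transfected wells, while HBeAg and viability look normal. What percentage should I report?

Dividing by the untreated wells would credit your sequence with suppression that unrelated DNA could also produce. Branched PEI complexed with DNA this long can roughly halve secreted HBsAg while sparing viability and HBeAg. Neither ingredient does this alone, so your controls miss it.

1. Repeat with a non-targeting, unmodified, single-stranded 32-mer at the same dose and PEI-to-DNA mass ratio. Titrate both oligos together, since lowering the dose may not remove the background.
2. Calculate specific knockdown as 1 − T/C, where T and C are HBsAg with the targeting and control complexes. If they were 35% and 50% of untreated, knockdown would be 30% rather than 65%. This assumes the effects multiply, so report both values too.
3. Check that the target RNA falls relative to the control complex.
4. Try another carrier, confirming uptake with a fluorescent oligo. Real antisense activity should persist.

Evidence for the background's size comes mainly from one cell line, so measure your own. On Friday, describe the drop as total suppression, with specificity still untested.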